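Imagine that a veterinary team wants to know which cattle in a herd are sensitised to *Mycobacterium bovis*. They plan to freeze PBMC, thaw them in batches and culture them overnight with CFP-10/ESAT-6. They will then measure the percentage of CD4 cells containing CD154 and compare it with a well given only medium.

Each percentage comes from cells that respond to the peptides plus cells that carry the marker anyway. Both wells also have counting noise, so a positive difference does not by itself demonstrate sensitisation.

The choice of marker matters too. In thawed PBMC from South African adolescents, that CD154 difference is present in over half before their interferon-gamma release assay converts, and it doesn't grow significantly afterwards. IFN-γ, TNF and IL-2 do rise, from almost nothing. Laboratories disagree about CD154, and we cannot assume that cattle behave either way.

So the team's starting point is to stain those three cytokines with bovine-reactive antibodies and count CD4 cells making any of them. An animal qualifies if it reaches triple its own background and a false discovery rate no higher than 0.01 in MIMOSA, a model of the paired counts. They should also score release-assay-negative and release-assay-positive cattle, by subtraction and by that rule, to see whether CD154 tells them apart. In the meantime, they classify the herd on cytokines.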